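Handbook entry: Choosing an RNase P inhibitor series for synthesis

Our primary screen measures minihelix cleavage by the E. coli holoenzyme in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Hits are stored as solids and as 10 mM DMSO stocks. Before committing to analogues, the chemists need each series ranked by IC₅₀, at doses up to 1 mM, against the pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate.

Settle the solvent before ranking anything, because 10% DMSO will probably leave too little cleavage for reliable curves. RNase P can withstand 30% with a minihelix in high salt, yet only about 2% under these follow-up conditions.

1. Measure initial rates with the mimic in its own buffer at 0, 0.5, 1, 2, 5 and 10% DMSO. Accept levels that roughly match the solvent-free rate. The limits above rest on few assays, so your titration decides.
2. Calculate the percentage required as 100 × top dose / stock concentration. These stocks need 10% to reach 1 mM and deliver only 200 µM at 2%.
3. If that exceeds your limit, concentrate the stocks or dissolve fresh solid in PEG 200, which can work at 10% final. Check solubility and titrate PEG too.
4. Read within the linear phase and include solvent-free wells, since normalizing to vehicle conceals a slowed enzyme.
5. Rank on the new curves, because screening potencies may shift tenfold or more. Confirm the leaders on a denaturing gel to exclude fluorescence artifacts.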